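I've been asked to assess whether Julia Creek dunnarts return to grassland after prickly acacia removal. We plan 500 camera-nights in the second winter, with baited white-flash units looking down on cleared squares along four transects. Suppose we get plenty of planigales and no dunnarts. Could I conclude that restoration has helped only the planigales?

I'd be using one animal's showing to set my expectations for another, and an easy reference makes a difficult target seem easy too. Sequencing has this problem when a culture-adapted bird virus, possibly more concentrated, overpredicts the reads obtainable from field samples.

Planigales are my easy reference, and could lead me to call a successful restoration a failure. These cameras can record them often while detecting resident dunnarts at about a tenth of the nightly box-trap rate. My effort might have only a one-in-four chance, which establishes neither absence nor scarcity.

Results elsewhere conflict, so I'll check by alternating both methods on occupied grids, lifting camera bait while trapping. From the dunnart's own camera rate, p, I'll report 1 − (1 − p)^500. If that is low, I'll call the result inconclusive and request the better method, probably box traps.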